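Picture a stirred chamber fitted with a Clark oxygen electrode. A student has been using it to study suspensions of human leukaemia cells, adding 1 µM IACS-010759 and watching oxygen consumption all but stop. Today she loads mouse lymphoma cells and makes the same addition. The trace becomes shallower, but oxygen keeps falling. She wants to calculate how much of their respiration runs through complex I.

She cannot yet assign the remaining slope to other pathways, because a dose that saturates one model may be severalfold too low in another. She should uncouple with titrated FCCP, since resting respiration can hide incomplete blockade, and then raise the inhibitor stepwise. Her working dose is the lowest that brings the uncoupled slope down to the rotenone and antimycin background. Is that dose suspiciously large? The number cannot tell her. She must grow matched complex I knockouts in it for three days with pyruvate and uridine. Any slowing relative to vehicle reveals off-target activity.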